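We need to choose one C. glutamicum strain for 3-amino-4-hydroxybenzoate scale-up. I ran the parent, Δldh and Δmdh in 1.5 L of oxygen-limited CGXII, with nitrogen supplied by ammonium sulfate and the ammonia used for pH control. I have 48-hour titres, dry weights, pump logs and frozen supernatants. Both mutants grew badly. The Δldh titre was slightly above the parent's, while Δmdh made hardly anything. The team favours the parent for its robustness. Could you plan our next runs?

In an ammonia-controlled fermentor, acid production sets the nitrogen feed, so your strains probably experienced different media. Your recipe also omits urea, which can bring a Δldh strain from roughly half its parent's growth to about the same level. Test that before blaming lost NAD+ regeneration, or you may discard your best producer.

1. Divide each 48-hour titre by dry biomass. Check absolute titre too, since few cells inflate the ratio. Your Δldh strain passes both checks, whereas Δmdh does not merit rescue.

2. Give priority to replicated runs of the parent and Δldh with and without 5 g/L filter-sterilised urea, retaining the ammonium sulfate. If you get only one mutant vessel, put urea in it. Connect acid in case pH rises early.

3. Use identical agitation, airflow and volume. Probes can all read zero while cultures receive different amounts of oxygen.

4. Record ammonia delivered, residual ammonium, organic acids and amino acids. Estimate dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Run the urea test even if ammonium looks ample, because urea also releases CO2, which could help regenerate NAD+ through succinate formation.

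5. Look for growth and glucose uptake approaching the parent's while the product advantage persists. Measure by-products again, since succinate and acetate may exceed the parent's.

6. Compare both strains in fed-batch using the same restored medium. Decide on titre, yield and volumetric productivity, expecting a smaller lead than the per-biomass ranking suggests.

The evidence for this rescue is thin and confined to one strain background. The dose is simply the standard CGXII level and has not been optimised. The mechanism is also unproven, so if you have spare vessels, test equivalent ammonium and bicarbonate additions separately.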